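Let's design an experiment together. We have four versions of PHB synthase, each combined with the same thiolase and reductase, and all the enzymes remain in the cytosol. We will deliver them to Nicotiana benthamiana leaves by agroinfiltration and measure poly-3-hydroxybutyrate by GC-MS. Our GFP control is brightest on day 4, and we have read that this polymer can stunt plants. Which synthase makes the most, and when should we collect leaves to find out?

Collect them on day 13, after infiltrating twice. GFP tells you when protein is abundant, but cytosolic PHB builds slowly. Harvest on day 4 to spare the leaves, and four working synthases could all look dead.

On day 0, mix pathway and P19 strains equally, each at OD600 0.5. Infiltrate four- to five-week-old plants, allowing about ten biological replicates per construct plus pathway-free controls, and mark the patches. On day 5, infiltrate every patch again with the same mixture, prepared from fresh cultures. On day 13, note any damage and freeze about 100 mg of weighed tissue per sample.

Wash, derivatize and run your GC-MS with an internal standard and pure PHB calibrants. Rank the synthases only if your reference construct clears both the controls and the quantification limit. A blank immunoblot that day disqualifies nothing, because polymer outlasts the enzymes.

Is this timing the best possible? That is unknown, as is how much the second infiltration adds beyond the wait. Keep both until your own pilot shows you can do with less.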